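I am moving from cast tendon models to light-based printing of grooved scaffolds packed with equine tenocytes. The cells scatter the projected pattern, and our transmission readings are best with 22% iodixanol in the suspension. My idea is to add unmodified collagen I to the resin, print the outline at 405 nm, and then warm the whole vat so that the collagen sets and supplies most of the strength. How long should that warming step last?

Your transmission improves because iodixanol raises the liquid's refractive index toward that of the cells, which then scatter less. The same additive also stops collagen molecules from assembling into fibrils. Around 3% can be enough, so expect no collagen network from warming a vat containing 22%. Collagen regains its ability to gel when iodixanol is removed, but your print must hold together before then.

Since you need clarity during exposure, build the collagen into a covalent network:

1. Prepare 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v, at neutral pH for your tenocytes.
2. Cure at 405 nm, trying a range of doses around 500 mJ/cm². Heat will not rescue an underexposed print, because moderately or highly modified collagen does not set thermally.
3. Equilibrate the scaffolds in their final medium before measuring stiffness. Plan for a soft material, with a storage modulus of a few hundred pascals, whose compressive stiffness may halve over a day in buffer.

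If your tendon model depends on fibrils, look for them directly, as this network may lack them.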